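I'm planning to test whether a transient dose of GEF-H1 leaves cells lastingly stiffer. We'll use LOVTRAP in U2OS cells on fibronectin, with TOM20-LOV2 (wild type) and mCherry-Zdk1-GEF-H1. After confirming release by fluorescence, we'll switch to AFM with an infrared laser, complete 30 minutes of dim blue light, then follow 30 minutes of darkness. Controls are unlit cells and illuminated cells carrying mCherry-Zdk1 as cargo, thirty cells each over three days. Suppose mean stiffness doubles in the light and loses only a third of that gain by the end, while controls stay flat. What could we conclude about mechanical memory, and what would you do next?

Stiffness that doubles and then loses a third of its gain ends at about 1.67 times baseline. Wild-type LOV2 returns to its dark state on a timescale of roughly a minute, so thirty minutes looks ample for the stimulus to end. But does resetting LOV2 mean that GEF-H1 has returned to the mitochondria?

Only release will have been confirmed. Once free, GEF-H1 can bind microtubules and other partners, depending on the construct, and these could delay recapture. Prolonged illumination might also damage some of the trap, although dim light makes that less likely. Either could leave enough exchange factor available to keep activating RhoA. Persistent stiffness would then reflect a continuing dose.

Do the controls exclude this? Flat unlit cells argue against drift and stiffening from repeated probing. Flat illuminated mCherry-Zdk1 cells argue against a direct effect of blue light, and the infrared laser should not excite LOV2. However, an inert cargo would leave stiffness unchanged whether it was recaptured or not. Neither control shows that the dose ended, and thirty cells per group cannot resolve an ambiguity shared by every cell.

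The result would therefore show that releasing GEF-H1 causes stiffening that largely persists thirty minutes after the light stops. Memory is one explanation, but it requires the response to outlast the released protein.

I would next repeat the full light and dark schedule on the fluorescence microscope, using the actual GEF-H1 construct at the same expression level, temperature and blue dose. Follow cytosolic and mitochondrial mCherry against each cell's starting values, with sparse imaging at wavelengths that do not activate LOV2.

If the extramitochondrial signal returns to baseline within a few minutes, the stiffness data would support memory downstream of GEF-H1 release over half an hour, whether held in signalling or structure. If it stays elevated or falls in step with stiffness, I would withhold that claim and shorten the pulse or modify the construct until recapture is prompt before collecting more AFM data.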